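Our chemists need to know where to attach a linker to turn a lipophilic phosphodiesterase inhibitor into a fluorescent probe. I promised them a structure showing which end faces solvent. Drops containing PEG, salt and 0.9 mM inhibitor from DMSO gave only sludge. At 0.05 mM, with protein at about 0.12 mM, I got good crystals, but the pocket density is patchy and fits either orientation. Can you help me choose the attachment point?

Regrow the complex at the full inhibitor dose from a different stock solvent before choosing a linker position. Your successful drops held less than one inhibitor molecule for every two proteins, so low occupancy probably explains the ambiguous map, and further refinement is unlikely to settle it. The sludge at the higher dose was probably compound leaving solution as its DMSO was diluted.

Take fresh powder to 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. Adding 0.2 µl to 1 µl protein plus 1 µl reservoir restores about 0.9 mM inhibitor, now with a surfactant that may keep it dispersed.

Support for this formulation is narrow, so set matching DMSO drops. For both solvents, leave out protein to check compound solubility, and separately leave out compound to check protein tolerance.

When an omit map clearly shows one orientation, give the chemists a position that points into solvent and makes no important contacts. Until then, they risk building the probe from the buried end.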